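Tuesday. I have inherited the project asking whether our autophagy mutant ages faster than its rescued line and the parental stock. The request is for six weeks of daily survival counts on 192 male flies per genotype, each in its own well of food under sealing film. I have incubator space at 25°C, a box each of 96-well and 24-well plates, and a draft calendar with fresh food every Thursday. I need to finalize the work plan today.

One fly won't exhaust its food in a week, so Thursdays look adequate. But my bigger worry under film is water. Droplets build up and seem to kill flies accidentally, and tolerance varies by strain. If the mutant copes badly, I would mistake that for fast ageing.

So I'll move everyone each Monday, Wednesday and Friday. That makes about seventeen transfers instead of five. If I can't manage it, I'll run fewer plates.

The 24-well box stays shut. Extra room won't rescue them and might hurt the old ones.

I'll dispense 170 µL per well, let it cool and dry on top, then seal. Cross-shaped slits will let me aspirate flies to the same positions without anesthesia. I want the fan running and the lighting even.

I'll note droplets and stuck corpses, and calculate deaths over flies starting the day alive, grouped by days since transfer. A recurring sawtooth would point to housing.

The water explanation is unproven and my genotypes are untested, so I'll keep vials alongside to see whether plates still shorten life.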